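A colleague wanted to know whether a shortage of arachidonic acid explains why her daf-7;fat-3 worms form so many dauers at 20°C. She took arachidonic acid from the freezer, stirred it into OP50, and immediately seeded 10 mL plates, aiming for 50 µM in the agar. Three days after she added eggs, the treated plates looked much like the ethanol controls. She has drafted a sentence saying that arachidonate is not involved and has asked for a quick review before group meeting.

The sentence should wait until she has repeated the experiment with methyl arachidonate. When lipid is mixed into the food just before seeding, the free acid can fail at a dose where the methyl ester reduces dauer formation. Her plates therefore cannot rule arachidonate out. The ester presumably crosses membranes more easily, although that is unproven. Sodium arachidonate is a doubtful substitute, since in buffer it becomes the same species as the acid.

I recommend repeating the work as follows.

1. Buy high-purity methyl arachidonate. A reasonable stock is 100 mM in ethanol, or 31.9 mg/mL, kept frozen under inert gas.
2. Keep the dose at 50 µM over the whole agar volume. Stock volume equals target concentration × agar volume ÷ stock concentration, giving 5 µL per 10 mL plate.
3. Stir that amount into each plate's bacteria and seed at once. Give the controls 5 µL of ethanol.
4. Include free acid plates at the same dose. The evidence for the ester's advantage with arachidonate is limited to one dose and background, and these plates will show whether it holds in her hands.
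5. Include 90 nM Δ7-dafachronic acid as a separate control to confirm that the arrest can be rescued.
6. Keep cholesterol at 13 µM throughout, because a large excess gives some rescue by itself.
7. Add 80–100 eggs or L1 larvae per plate and count dauers after 72 hours at 20°C. Rescue may be only partial.

If the ester also does nothing, she should wash the worms and measure arachidonate or its products by LC-MS/MS before believing the negative. If it works, she can write that supplying arachidonate suppresses dauer formation, while leaving open whether the active molecule is a product such as 2-arachidonoylglycerol or anandamide.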